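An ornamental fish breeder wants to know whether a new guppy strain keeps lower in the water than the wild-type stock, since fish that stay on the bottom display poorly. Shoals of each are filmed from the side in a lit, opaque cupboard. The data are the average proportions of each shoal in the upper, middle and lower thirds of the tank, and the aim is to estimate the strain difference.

For any third, write wild-type occupancy as W when enclosed and W + a when exposed. The new strain adds a baseline difference G and its own extra response to exposure, R, giving W + G and W + a + G + R.

Subtracting gives D(enclosed) = G and D(exposed) = G + R. Cupboard data therefore miss R, however large, and unchanged wild types establish only that a is near zero.

So film both strains enclosed and uncovered mid-room, with shoals as replicates, and estimate R = D(exposed) − D(enclosed). Limited zebrafish evidence suggests R can be large, but in guppies it needs measuring.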